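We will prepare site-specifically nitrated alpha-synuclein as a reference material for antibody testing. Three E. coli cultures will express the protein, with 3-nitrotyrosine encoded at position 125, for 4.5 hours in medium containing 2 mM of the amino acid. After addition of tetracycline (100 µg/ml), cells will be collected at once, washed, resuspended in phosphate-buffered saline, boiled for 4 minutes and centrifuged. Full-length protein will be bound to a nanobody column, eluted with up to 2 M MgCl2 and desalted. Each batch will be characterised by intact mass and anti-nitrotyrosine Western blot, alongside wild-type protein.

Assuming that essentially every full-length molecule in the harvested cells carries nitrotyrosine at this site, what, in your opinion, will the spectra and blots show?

Replacing a ring hydrogen with a nitro group adds 45 Da. Wild-type human alpha-synuclein is about 14,460 Da, so the untagged nitrated protein should be about 14,505 Da. Since the harvested protein is assumed to be fully nitrated, the question is whether the group survives preparation and measurement.

The main chemical concern is reduction to aminotyrosine during boiling, when cellular thiols, haem and metals are released. That product would lie 15 Da above wild type and would not be recognised by the antibody. However, the reaction needs six electrons per nitro group, and efficient conversion normally requires a strong reductant such as dithionite, or heating with abundant thiol and a haem catalyst. Here no reductant is added, cellular thiols are diluted into aerated saline, and heating lasts only four minutes while denaturing the reductases. Conversion would need to reach several percent to give a convincing second peak, and far more to weaken the blot visibly. Trace conversion is the likelier outcome. Magnesium chloride and desalting do not reduce the group.

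The measurement itself could also mislead, because the ultraviolet laser in MALDI can strip oxygen from nitrotyrosine, producing satellites about 16 and 32 Da below the parent. Electrospray avoids this, and with adequate desalting it readily resolves a 45 Da shift on a protein of this size.

All three batches should therefore show one dominant species near 14,505 Da by electrospray, 45 Da above wild type, with little or nothing at the unmodified or aminotyrosine masses. The anti-nitrotyrosine blots should show a clear monomer band at roughly 15 to 17 kDa in each batch and no corresponding band for wild type. A substantial peak at 15 Da above wild type would be a reason to question the assumed state of the protein in the cells before blaming the brief boil.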